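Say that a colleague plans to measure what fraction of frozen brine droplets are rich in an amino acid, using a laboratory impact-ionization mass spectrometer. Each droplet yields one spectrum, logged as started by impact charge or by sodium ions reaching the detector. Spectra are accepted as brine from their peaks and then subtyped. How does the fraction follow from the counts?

Calculate the share separately for each trigger mode before pooling, since recognized subtypes can be unevenly divided between modes.

Of T accepted spectra, fT start on impact, with amino-acid-rich share p. The remaining (1−f)T start on sodium, with share q. Adding their counts and dividing by T gives the pooled share:

w = fp + (1−f)q.

When q matches p, w equals p, so pool. As q approaches zero, w falls to fp. The algebra cannot say which better represents the droplets. If the modes differ, report p and w, and conclude what both support.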